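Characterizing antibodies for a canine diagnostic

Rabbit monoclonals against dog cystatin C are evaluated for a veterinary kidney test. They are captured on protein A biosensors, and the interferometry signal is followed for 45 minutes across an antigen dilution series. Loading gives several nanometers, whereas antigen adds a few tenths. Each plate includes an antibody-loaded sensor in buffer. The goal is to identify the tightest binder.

The usual first move is to subtract the buffer trace and fit plateau heights. This assumes that occupied and empty antibodies leave protein A equally fast. Some leave faster when occupied, and here a few percent of the load rivals the entire antigen signal.

1. Run an extended exposure first, lasting up to two hours at the highest cystatin C concentration. A plateau created by binding and shedding can then reveal itself by turning downward.
2. Include equally loaded sensors in buffer and in an unrelated protein, plus an unrelated antibody in cystatin C. These establish whether loss depends on recognition.
3. Read the data before subtraction. Antigen-specific decline that outpaces the buffer trace signals release, even while it remains above that trace. A motionless reference offers no reassurance.
4. Measure releasing clones after covalent attachment to amine-reactive sensors, because neither subtracting nor rescaling by the reference restores the missing signal.
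5. Confirm the remaining clones' curves and constants covalently before selection. The effect has been little studied, so its frequency among rabbit antibodies cannot be assumed.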